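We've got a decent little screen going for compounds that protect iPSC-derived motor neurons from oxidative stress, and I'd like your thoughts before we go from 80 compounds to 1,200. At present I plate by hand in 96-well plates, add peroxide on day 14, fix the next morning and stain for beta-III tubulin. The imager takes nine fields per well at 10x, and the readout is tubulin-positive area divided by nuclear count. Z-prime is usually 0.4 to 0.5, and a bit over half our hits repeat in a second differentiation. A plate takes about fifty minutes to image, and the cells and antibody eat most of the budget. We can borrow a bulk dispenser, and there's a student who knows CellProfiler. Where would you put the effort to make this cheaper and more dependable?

I'd put most of the effort into a consistent injury and a cheaper readout, then miniaturise. Your Z-prime is workable for a cell screen.

1. Bank one large, tested batch of cells, with a second differentiation reserved for confirmation. Titrate fresh peroxide on each batch to about 60 to 70% loss, keeping density, timing and medium constant, since pyruvate and B-27 antioxidants blunt it.
2. Have the student reanalyse existing images. Area per nucleus can rise when cells die, so compare total neurite area and healthy neuron count separately. Also test whether three or four fields preserve Z-prime and hit ranking, which could more than halve imaging time.
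3. Try calcein-AM at about 1 µM with Hoechst against tubulin on a pilot plate. It removes the antibody cost, but needs prompt imaging, so stagger plates. If that is awkward, use an ATP assay and save tubulin for hits.
4. Use the dispenser to move to 384 wells, needing roughly a quarter of the cells per well. Dispense slowly, keep cells suspended, fill the outer wells with buffer and use half-medium changes. Stay with 96 wells if neurons detach.

Rerun your 80 compounds first, with 16 wells each of injured and uninjured controls per plate. Then screen in duplicate and confirm by dose response, adding a different stressor such as arsenite to expose simple peroxide scavengers.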